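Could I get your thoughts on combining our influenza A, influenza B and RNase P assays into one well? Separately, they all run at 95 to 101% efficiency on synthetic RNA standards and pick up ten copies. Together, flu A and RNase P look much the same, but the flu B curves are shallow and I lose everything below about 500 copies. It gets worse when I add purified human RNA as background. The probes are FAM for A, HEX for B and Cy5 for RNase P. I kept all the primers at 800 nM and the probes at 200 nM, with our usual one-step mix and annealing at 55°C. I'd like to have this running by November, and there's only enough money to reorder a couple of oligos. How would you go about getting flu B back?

I'd first cut the RNase P primers to about 100 nM each, leaving the probe at 200 nM. The effect of human RNA suggests that RNase P is amplifying early and starving flu B. However, if flu B also struggles when it is the only template in the triplex, suspect a primer dimer between assays. Mispriming on human RNA is the third possibility, and 800 nM primers at 55°C encourage both.

One plate should separate these. Run 50 and 500 copies of flu B in triplicate with its own oligos alone, with the flu A set, with the RNase P set and with both, each with and without human RNA. Include the triplex with reduced RNase P primers. Failure that needs both RNase P oligos and human RNA points to competition. Failure on adding another set without its template means an oligo interaction. If human RNA hurts the singleplex, suspect mispriming or an inhibitor in that prep.

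For competition, titrate the RNase P primers from 50 to 200 nM and keep the lowest level that holds its Cq within about a cycle. A lower plateau is fine. For dimers or mispriming, also drop the flu A primers to 400 nM and try annealing from 56 to 62°C. Set up on ice and run the RT at 50 to 55°C if your enzyme allows, since reverse transcriptase can extend dimers even with a hot-start polymerase.

Save the oligo money until then. If an interaction persists, omit the offending set's oligos one at a time, check the culprit for 3′ complementarity with the flu B oligos, and reorder it shifted a few bases, staying in conserved sequence.

Finally, confirm that at least 19 of 20 replicates are positive at your intended limit in negative swab extract, and check weak flu B against strong flu A. If it still falls short, request a sample of a multiplex one-step mix, or run flu B in its own well for November.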